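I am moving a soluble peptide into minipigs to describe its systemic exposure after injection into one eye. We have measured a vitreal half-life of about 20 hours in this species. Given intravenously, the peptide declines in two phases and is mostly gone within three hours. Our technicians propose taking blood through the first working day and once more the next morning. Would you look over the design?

Your final bleed comes barely one vitreal half-life after dosing, when plasma could still be climbing. Peptide leaving the vitreous may pass through a comparably slow intermediate stage, putting a broad peak around 20–60 hours. Assuming immediate arrival in blood would hide that possibility.

Support for this delay in peptides is thin, and laboratories disagree. Some molecules peak within a fraction of a vitreal half-life, so your design must test both outcomes.

First, drive your two-compartment intravenous model directly with k1·A, where A is the vitreal amount and k1 is 0.035 per hour. Next, insert a transit pool, dB/dt = k1·A − k2·B, and drive it with k2·B instead. Simulate k2 values of 0.012, 0.035 and 0.10 per hour.

Most importantly, collect at 0.5, 1, 2, 4, 8, 14, 20, 28, 36, 48, 60, 90 and 120 hours.

Afterwards, lock k1 and the systemic rates, estimate k2 from plasma, and see which curve follows the whole profile. If k2 comes out far above k1, drop the pool. Do not assume it carries over to other species.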